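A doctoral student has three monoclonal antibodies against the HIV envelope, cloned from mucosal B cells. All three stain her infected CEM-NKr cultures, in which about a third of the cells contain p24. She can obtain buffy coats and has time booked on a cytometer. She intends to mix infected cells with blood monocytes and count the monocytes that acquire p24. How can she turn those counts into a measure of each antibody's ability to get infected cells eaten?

Replace the CEM-NKr targets with primary CD4+ T cells. The reason follows from how a monocyte becomes p24-positive.

It must meet an infected cell, grip the bound antibody, and close its membrane around that cell. As a rough model, the positive fraction is

P ≈ B + M × G × E,

where B is background, M is the chance of meeting an infected target, G is the chance of then gripping it, and E is the chance of then enclosing it.

The student cares about G, but can see it only if E is well above zero. CEM cells are larger than monocytes, which probably explains why they can go uneaten. As E approaches zero, P approaches B at every dose, and good antibodies look inactive. More infection cannot rescue that product. Primary T cells are smaller, and 10–40% infection among viable cells is enough.

The remaining steps follow from the terms.

1. To secure E, purify blood CD4+ T cells by negative selection, activate them with phytohemagglutinin for 48 hours, and use them three to four days after infection.
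2. To vary G, coat 30,000 targets per well with 0.05–1 µg/mL antibody for 30 minutes at 37°C. Include matched irrelevant isotype and no-antibody wells.
3. To supply M, add 90,000 dye-labeled monocytes for three hours. Confirm dose and timing in a pilot.
4. To measure P, wash, stain surface CD3, fix, permeabilize and stain p24. Set the gate on the no-antibody wells. Positive monocytes should lack surface CD3, and imaging can separate whole cells from ingested fragments.
5. To remove B, calculate among dye-positive cells:

Specific phagocytosis = % p24-positive with test antibody − % p24-positive with irrelevant antibody.

The link between size and E is inferred, and laboratories have had mixed results. Check it by running both targets together before believing any negative from the line.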